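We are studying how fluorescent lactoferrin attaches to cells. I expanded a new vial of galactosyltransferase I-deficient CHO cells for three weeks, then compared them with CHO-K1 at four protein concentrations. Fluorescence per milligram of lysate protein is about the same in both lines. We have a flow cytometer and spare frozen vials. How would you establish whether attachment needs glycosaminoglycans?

Your priority is to find out what is growing in the mutant flask. An early stock can include cells that produce heparan sulfate (HS), and three weeks can be enough for them to become the majority. With a fraction f binding like CHO-K1, the observed difference in means equals (1 − f) times the true one. More lysates would simply repeat that error.

1. Stain both lines with anti-HS antibody 10E4 at the passage used for binding. Rest trypsinised cells in medium for about an hour beforehand, and include a viability dye and a secondary-only tube. Estimate f from the positive population in the mutant histogram. Everything else depends on this result.

2. If the culture is mixed, seed 0.5–1 cell per well and confirm single colonies under the microscope. Stain about twenty clones, keeping one negative clone and one positive sibling.

3. Freeze both promptly, and restain whenever you run an experiment. Clones can stay stable for many passages, but you need to confirm that yours do.

4. Bind lactoferrin on ice and read it by flow cytometry. Subtract each clone's unstained median from its stained median. The positive clone's value minus the negative clone's estimates glycosaminoglycan-dependent binding.

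5. Add heparin or HS together with the lactoferrin, starting at 0.03–3 µg per 100,000 cells, and run hyaluronan as an unsulfated comparator. Selective inhibition supports recognition of sulfated glycosaminoglycans. A lack of inhibition does not rule it out, particularly for weak binding.

Describe any binding left on the negative clone as HS-independent, because 10E4 tells you nothing about other glycosaminoglycans, sialylated glycans or sulfated lipids.

If step 1 instead shows a wholly negative mutant and a positive parent, equal binding supports HS independence under your conditions, once you have excluded assay background. Without that stain, your data leave the question open.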